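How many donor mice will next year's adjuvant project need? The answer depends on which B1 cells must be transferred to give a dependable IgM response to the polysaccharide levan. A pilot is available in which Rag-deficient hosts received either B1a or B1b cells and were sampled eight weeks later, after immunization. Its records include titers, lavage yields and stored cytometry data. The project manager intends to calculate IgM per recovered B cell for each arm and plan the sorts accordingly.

Suppose a host holds N B1 cells, a fraction f being B1b. With per-cell yields u for B1a and v for B1b, IgM/N ≈ u(1 − f) + vf. The manager's calculation assumes f stays near zero after B1a transfer. Yet f can climb, pulling both arms toward v and making the subsets seem interchangeable.

Hence the two terms need separating. Obtain N(1 − f) and Nf from each host's cell count and CD5 staining, and correlate anti-levan IgM with each, arm by arm. Budget provisionally around the subset that predicts titers in both. This shift is thinly documented and not found by every laboratory, so inspect f in the pilot first.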